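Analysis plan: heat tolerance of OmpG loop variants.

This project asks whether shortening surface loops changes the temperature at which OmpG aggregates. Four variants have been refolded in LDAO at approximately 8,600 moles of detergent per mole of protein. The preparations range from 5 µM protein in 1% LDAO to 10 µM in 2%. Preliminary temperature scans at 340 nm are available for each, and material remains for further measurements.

Variants will be ranked only at identical protein concentration, LDAO concentration and heating rate. The preliminary scans do not qualify. Despite the common ratio, stronger preparations may aggregate later, because added detergent can outweigh added protein even when micelles are abundant.

Evidence for this effect is limited, so one variant will be calibrated in two ways. Series A will cover 5–25 µM protein at 1% LDAO. Series B will cover 2.5–20 µM with LDAO rising proportionally from 0.5% to 4%. Their slopes will be estimated separately because their signs may be opposite.

After folding and oligomer checks, samples will be scanned at 0.5, 1, 2 and 5°C/min against corresponding detergent blanks. The midpoint Tm will come from A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where w is the width. Absent transitions will receive no value.

The final comparison will use independent refoldings at one dilute condition showing good folding, complete transitions and linear trends. Circular dichroism melts at 215 nm will be reported alongside, with neither midpoint interpreted as equilibrium stability.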